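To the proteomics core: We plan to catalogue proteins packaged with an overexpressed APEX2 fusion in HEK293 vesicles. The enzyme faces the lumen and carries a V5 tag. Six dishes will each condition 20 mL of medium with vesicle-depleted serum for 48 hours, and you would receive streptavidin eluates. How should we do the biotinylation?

Thanks for asking early. Your targets will be tiny particles scattered through a large volume that they share with cells. A brief reaction can work in the cells yet leave no detectable mark on such particles, probably because they are so dilute. If you add reagents to these dishes, expect labelled cells and essentially unlabelled vesicles, leaving us little to identify. Concentrating afterwards won't help.

Please pellet the vesicles before labelling them. Remove the medium, clear it at 300 × g for 10 minutes and 2,000 × g for 20, ultrafilter about tenfold, and precipitate with polymer. Without disturbing the intact pellet, give it 500 µM biotin-phenol for 30 minutes, then 1 mM H2O2 for one minute. Quench, wash and lyse. Before submitting eluates, confirm that the lysate gives a streptavidin smear clearly above that of a pellet given no peroxide.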